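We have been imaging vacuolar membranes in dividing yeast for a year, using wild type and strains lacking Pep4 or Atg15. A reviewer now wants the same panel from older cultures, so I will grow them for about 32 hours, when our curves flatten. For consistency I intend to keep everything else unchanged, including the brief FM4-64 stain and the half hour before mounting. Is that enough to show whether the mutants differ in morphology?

The flattening growth curve is what catches my eye, because cells entering stationary phase carry FM4-64 inward much more slowly than your dividing cells did. Your half hour should become about 3 hours for wild type. Without Pep4 or Atg15 the delay is greater, and dye commonly lingers at the plasma membrane and in puncta beyond that. An unchanged protocol could show the reviewer apparent fragmentation that is really unfinished delivery.

Aim for consistent labelling by calibrating each genotype. Label for 5 minutes at 2 µM, then rinse and chase at 30 °C, using that culture's filtered spent medium at every stage. Compare 3, 4 and 5 hours, noting the proportions with clear rims and with residual surface or punctate fluorescence. Settle on the briefest chase whose rims reliably agree with transmitted light. Start slower strains earlier so all finish at 32 hours, accompanied by a matching wild-type control.

This guidance has only modest, descriptive support. Should a mutant never clear, judge its morphology by transmitted light or a validated marker, and tell the reviewer what fraction labelled incompletely.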